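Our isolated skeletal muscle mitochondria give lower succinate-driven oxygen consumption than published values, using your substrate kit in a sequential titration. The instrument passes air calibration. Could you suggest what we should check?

The first thing I would check is that rotenone (about 0.5 µM) goes in before succinate. Without it, oxaloacetate accumulates and inhibits complex II. Malate from earlier steps can also lower the rate, even with rotenone present. To test this, run your usual sequence beside a chamber containing only rotenone, 10 mM succinate and 2 mM ADP, allowing a full plateau. If that restores the rate, reduce malate to 0.5 mM or measure succinate separately. If your sequence includes α-ketoglutarate, also try 10 mM glutamate in its place. In brain mitochondria α-ketoglutarate can suppress the succinate rate despite rotenone, probably by favouring oxaloacetate formation, whereas glutamate helps remove oxaloacetate. Muscle may differ, so compare both on one preparation.

Next, check whether the reagents are limiting. A rise after extra ADP or succinate means you need more, while a fall after succinate suggests an acidic stock. Compare the kit reagent with fresh disodium succinate at pH 7, and send us the lot number and traces if ours performs worse.

If complex I rates are also low, suspect the preparation or normalisation. A rise of more than about 15% with 10 µM cytochrome c indicates outer membrane damage, so homogenise more gently and shorten any protease step. BSA and myofibrillar contamination inflate protein readings, so use a buffer blank and compare rates per unit of citrate synthase.

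If these checks pass, your rates may well be correct. Published values vary with species, muscle, purity and temperature, and 25 °C can give roughly half the rate at 37 °C. Many also report complex I and II together, without rotenone.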